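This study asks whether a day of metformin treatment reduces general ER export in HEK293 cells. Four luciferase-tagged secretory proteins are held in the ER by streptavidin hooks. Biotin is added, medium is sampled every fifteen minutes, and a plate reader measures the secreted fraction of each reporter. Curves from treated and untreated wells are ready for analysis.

The four reporters will count as one line of evidence, because slower biotin uptake or unhooking would delay them all. We will add a self-aggregating FKBP luciferase, released with 50 µM SLF ligand in each condition's medium, and follow an endogenous glycoprotein's Golgi processing by pulse-chase, which requires no release. Treated-to-control half-time ratios and confidence intervals will be reported separately. A general export defect will be claimed only if all three approaches show slowing. Delay confined to hooked reporters will be described as specific to those cargoes or that assay.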